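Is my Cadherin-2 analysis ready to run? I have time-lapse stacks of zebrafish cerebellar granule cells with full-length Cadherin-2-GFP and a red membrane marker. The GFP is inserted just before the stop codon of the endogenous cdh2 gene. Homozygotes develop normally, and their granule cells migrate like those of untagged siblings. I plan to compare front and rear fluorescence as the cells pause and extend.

Yes, go ahead with those movies. Tagged cadherin is a particular worry when it is overexpressed alongside the cell's own supply. Extra full-length protein can block migration, and so can a non-adhesive version that retains its tail, probably through competition for catenins. In that setting, you would remove repeats EC2–EC4 and swap the tail for the fluorophore.

Your GFP sits in the endogenous gene, so there is no added pool of cadherin. The normal behavior of your homozygotes also suggests that the tag is tolerated. This is the preferred arrangement for measuring native localization, and a truncated reporter would only make the measurement less direct.

Outline each cell using the red channel, and use that outline to tell surface clusters from Golgi and vesicle signal. Subtract background, cut the cell into thirds along its direction of travel, and divide the GFP in each third by the whole-cell value. Keep pauses and extensions separate, then compare the two within each cell. Report how many embryos contributed.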